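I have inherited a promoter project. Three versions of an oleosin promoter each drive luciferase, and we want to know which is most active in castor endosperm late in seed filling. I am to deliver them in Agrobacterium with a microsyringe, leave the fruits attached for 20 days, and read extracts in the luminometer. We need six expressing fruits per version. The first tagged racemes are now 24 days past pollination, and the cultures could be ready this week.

The luminometer needs little tissue, but that tissue must still live for 20 days after being punctured. Seeds injected at 20–30 days nearly all abort within that time, so starting this week would probably leave me nothing to read.

I will wait until about day 40, when seeds are sturdier and oil synthesis peaks. By day 50 they are starting to dry. Opening a spare fruit will tell me whether ours have well-defined, oily, still moist endosperm.

I'll grow cultures to an optical density of 0.2, then resuspend the cells in an equal volume of MS with 30 g/L sucrose and 100 µM acetosyringone. Each seed gets about 300 µL through a 0.33 mm needle, with a second hole to relieve pressure. These are workable settings, not proven optima.

Even so, I should expect 50–60% to abort. If 40% survive and, as a guess, half of those express, I need 6 ÷ (0.4 × 0.5) = 30 fruits per promoter. I'll log losses for each version, since unequal survival could distort the comparison.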